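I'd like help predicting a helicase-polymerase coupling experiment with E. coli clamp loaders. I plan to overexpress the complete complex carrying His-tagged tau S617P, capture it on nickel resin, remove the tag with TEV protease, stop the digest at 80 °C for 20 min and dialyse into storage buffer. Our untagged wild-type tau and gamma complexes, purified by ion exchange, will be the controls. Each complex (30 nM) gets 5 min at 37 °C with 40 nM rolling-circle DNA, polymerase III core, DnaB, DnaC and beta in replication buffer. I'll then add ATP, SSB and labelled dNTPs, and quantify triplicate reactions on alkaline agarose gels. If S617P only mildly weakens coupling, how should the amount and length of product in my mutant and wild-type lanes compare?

As planned, expect little or no rolling-circle product in the mutant lanes and abundant, long product in the wild-type tau lanes, whatever S617P does to coupling. The cause is the 20 min at 80 °C.

The E. coli clamp loader is not thermostable. Heating that inactivates TEV this thoroughly will also unfold and aggregate tau, delta and delta prime, and dialysis will not restore a useful amount of active complex. Without it, beta is not loaded and the polymerase is not tethered to DnaB. Pol III core alone adds only tens of nucleotides at most per binding event, so you might see faint labelling near the size of the input strand, but no long tails.

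Your ion-exchange controls were never heated, so the damage falls entirely on the mutant and will resemble a severe mutant phenotype in all three replicates. The mutant lanes will probably look even worse than the gamma lanes. That is a useful clue, because gamma complex loads beta while lacking the tau domains that bind DnaB and polymerase. A defect confined to coupling should leave roughly gamma-level synthesis or better.

Omit the heat step. Cleave at 4 °C, then remove His-tagged TEV, free tag and uncleaved complex by passing the digest back over nickel resin, followed by ion exchange or gel filtration. Prepare the wild type by the same route, check subunit stoichiometry, and confirm comparable beta-dependent synthesis on primed single-stranded DNA, which needs no helicase.

With active preparations, a mild coupling defect should give somewhat shorter leading strands and modestly less incorporation than wild-type tau, while remaining well above gamma. A very mild defect could be hard to distinguish from wild type at a single endpoint, so take early time points, when product lengths are still resolved on the gel.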